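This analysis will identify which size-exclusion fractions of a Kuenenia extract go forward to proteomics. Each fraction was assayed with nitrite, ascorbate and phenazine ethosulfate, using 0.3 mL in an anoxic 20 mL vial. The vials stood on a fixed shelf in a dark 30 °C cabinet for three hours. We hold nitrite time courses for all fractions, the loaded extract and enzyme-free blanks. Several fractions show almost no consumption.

Fractions are normally ranked by nitrite consumption, which can overlook weak ones if the vials were shaken, since limited evidence suggests that agitation depresses activity. These vials stood still for hours beneath a large headspace, so that concern does not apply and we will use the ordinary ranking.

We will fit each linear decline, subtract the blank rate, and treat fractions indistinguishable from blanks as having no detectable activity. After accounting for dilution and fraction volume, we will compare summed activity with the load and submit the peak fractions to identify candidate enzymes.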